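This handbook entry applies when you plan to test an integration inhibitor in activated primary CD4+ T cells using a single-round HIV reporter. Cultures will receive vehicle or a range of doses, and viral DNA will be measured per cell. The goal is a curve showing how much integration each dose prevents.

1. Measure background-corrected Alu-LTR copies per cell on day 3. Waiting for unintegrated DNA to clear shrinks your reference, because untreated copies fall sharply by day 7. They hold steady with CX014442 above its IC50, so that drug looks weaker late.
2. Repeat on day 7 and divide by day 3 for vehicle and every dose, because unequal ratios reveal that timing affects the curve.
3. Report both curves, since their relative accuracy is untested. Take day 3 as the working estimate, and reject late counts as initial integration whenever retention varies with dose.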